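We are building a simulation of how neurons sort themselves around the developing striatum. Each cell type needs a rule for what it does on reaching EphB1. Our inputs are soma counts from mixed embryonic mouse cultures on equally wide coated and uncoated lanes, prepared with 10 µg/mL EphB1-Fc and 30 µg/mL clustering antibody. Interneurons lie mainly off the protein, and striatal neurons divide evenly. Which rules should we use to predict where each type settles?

Counts reflect time spent in each lane. Suppose interneurons turn away above a coating concentration R, and striatal neurons halt above S. Avoidance establishes R < 10 µg/mL but places no limit on S. Even striatal counts therefore fit both indifference and S > 10 µg/mL, which could predict different destinations.

Before assigning an "ignore" rule, repeat with 50 µg/mL protein and 80 µg/mL antibody beside the original coating, each with matched Fc controls. Striatal accumulation, with halting confirmed by filming, supports a "stop" rule. Two doses cannot pinpoint S, so leave it adjustable.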